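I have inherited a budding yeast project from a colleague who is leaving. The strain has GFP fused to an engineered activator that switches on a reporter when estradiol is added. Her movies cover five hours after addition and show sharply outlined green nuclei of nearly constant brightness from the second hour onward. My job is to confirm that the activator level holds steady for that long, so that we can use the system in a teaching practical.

I should run an anti-GFP Western blot on samples taken alongside fresh images before I confirm anything. GFP is hard to digest, so cells could be destroying the activator while its tag goes on shining. Released GFP apparently stays in the nuclei of Trichoderma reesei. I cannot assume that for yeast, where it can diffuse through nuclear pores, but crisp nuclei are still no direct measure of intact protein.

First I will check that the fusion works, comparing both tag orientations in cells lacking the untagged activator. A badly placed tag can cost both function and signal.

Then I will induce a culture and, every hour, image it and immediately freeze a pellet. I will extract in the cold with protease inhibitors and load around 20 µg per lane. The membrane must cover everything from the whole fusion to free GFP at about 27 kDa.

I need three controls. Untagged yeast will show antibody background. A much lighter load of GFP-only yeast will mark the free tag, and imaging those cells will show whether it equilibrates between nucleus and cytoplasm. A stable fusion, extracted in parallel, will help me spot degradation that I caused myself.

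From unsaturated bands I will plot the full-length signal corrected for loading, and the full-length signal divided by the sum of all GFP-specific bands. If that fraction stays high, I can rely on the movies. If it sinks, the full-length band becomes my measure of abundance, and any nuclear figure will need nuclear fractions.

I will compare this with reporter transcripts. For turnover, I can add cycloheximide, starting near 50 µM, and ask whether the band disappears before the glow does. The earliest frames may read low, since GFP needs roughly half an hour to mature.

Meanwhile, my summary will say that fluorescence persists and that the activator level is unknown and may be falling.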